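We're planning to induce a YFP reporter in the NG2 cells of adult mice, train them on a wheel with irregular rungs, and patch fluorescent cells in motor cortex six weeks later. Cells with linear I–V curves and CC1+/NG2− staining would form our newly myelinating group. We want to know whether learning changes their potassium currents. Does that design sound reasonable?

Add a direct test for myelin. In barrel cortex of a neonatally induced NG2-GCaMP3 line, cells chosen by their glow meet your criteria yet lack myelin basic protein (MBP), even three months on. Your mice may differ, but waiting six weeks doesn't establish that. Put biocytin in the pipette, stain for MBP afterward, and trace each cell's processes, checking that myelin stains at that depth. Describe your cells by default as fluorescence-selected, putative differentiating oligodendrocytes, and move one into the myelinating group only when you see its MBP+ sheaths.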